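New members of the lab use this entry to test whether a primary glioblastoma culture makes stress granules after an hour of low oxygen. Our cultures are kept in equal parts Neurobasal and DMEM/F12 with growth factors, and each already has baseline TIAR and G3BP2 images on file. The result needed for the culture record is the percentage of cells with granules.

1. An hour before hypoxia, rinse cells and normoxic controls into serum-free, pyruvate-free, high-glucose DMEM with glutamine. Both of our usual media contain sodium pyruvate, which can make responsive cultures look negative.
2. Halve the volume to reduce dissolved oxygen, then give one hour below 1% oxygen. Most cells may respond.
3. Fix at once for counting, because granules disappear in air.
4. For each new culture, also test growth medium and the DMEM plus 1 mM pyruvate at both oxygen levels. Evidence is limited, and this shows whether pyruvate matters in yours.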